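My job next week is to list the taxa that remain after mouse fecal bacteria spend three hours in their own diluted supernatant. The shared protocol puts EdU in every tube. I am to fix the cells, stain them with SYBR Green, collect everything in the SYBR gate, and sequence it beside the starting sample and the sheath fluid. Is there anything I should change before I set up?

The medium would worry me if I had to collect EdU-positive cells. Mouse fecal bacteria show essentially no labeling in supernatant alone, and for that kind of sort I would mix it 1:1 with reduced BHI. But my gate uses only the total DNA stain, which marks cells whether or not they incorporate EdU. An empty EdU channel therefore cannot alter my list, while broth would change the incubation I was asked to describe. I will keep the plain supernatant, sort on SYBR Green, and report which taxa are still detected.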